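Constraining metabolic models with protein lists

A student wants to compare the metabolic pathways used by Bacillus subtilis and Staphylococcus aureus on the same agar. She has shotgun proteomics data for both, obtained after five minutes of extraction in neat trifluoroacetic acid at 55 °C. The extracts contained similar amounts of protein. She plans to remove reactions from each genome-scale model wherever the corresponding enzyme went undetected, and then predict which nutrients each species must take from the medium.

The proteins detected in a bacterium depend on how well the lysis method suits that species. Brief acid extraction serves Bacillus well, but in S. aureus it may reveal only around one peptide for every three accessible by bead-beating. Normal protein yields, and even complete killing, do not exclude this. Pruning the models now could turn missed enzymes into false nutrient requirements.

The student should first measure the shortfall in her own strain, since little is known about how it varies. She should split one S. aureus harvest into three acid preparations and three bead-beaten in SDS, removing detergent by SP3 before digestion. All need the same peptide load and acquisition method, with match-between-runs off so that each list stands on its own spectra. She can then compare fully cleaved peptides, reproducibility and the fraction of protein-coding genes represented by at least two peptides.

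If acid falls clearly behind, she should regenerate the data by bead-beating, preferably for both species, before modelling. Even then, an undetected enzyme is only weak evidence of an inactive reaction.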